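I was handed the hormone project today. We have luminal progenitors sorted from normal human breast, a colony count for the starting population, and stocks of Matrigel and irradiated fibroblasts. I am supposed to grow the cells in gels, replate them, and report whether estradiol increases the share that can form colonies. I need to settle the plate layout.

My habit would be to add feeders throughout, but they boost progenitor frequency themselves and could obscure estradiol's rough doubling. I'll reserve them for the colony readout and compare hormone with vehicle on 50,000 progenitors per 96-well gel, dense enough to last unsupported. Since other groups get mixed results, I'll check against equally dense wells containing feeders. My signaling panel will be PGR, GREB1, H19 and ESR1 at 24 hours, possibly also after seven treatment days. PGR generally increases, but flat PGR and TFF1 alone won't make me abandon a culture.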